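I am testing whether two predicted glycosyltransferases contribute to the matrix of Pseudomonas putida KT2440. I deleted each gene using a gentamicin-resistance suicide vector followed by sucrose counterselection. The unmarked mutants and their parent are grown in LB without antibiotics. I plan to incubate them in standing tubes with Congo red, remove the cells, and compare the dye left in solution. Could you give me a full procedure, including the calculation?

Your finished strains grow without antibiotics, and that settles the choice of medium. Gentamicin causes trouble when it is present in the dye broth, usually to maintain a plasmid, because it can precipitate Congo red and the sediment gets counted as bound dye. You used it only during strain construction. None will reach these tubes, so go ahead as planned.

1. Grow overnights of the parent and both mutants in LB, using several separate colonies of each as biological replicates.
2. Make one batch of LB with 40 µg/mL Congo red. Dispense equal volumes into identical tubes and inoculate each to an OD600 of 0.05.
3. Leave some tubes of that batch uninoculated. These show how much dye is available to bind.
4. Start a matching culture of each replicate in LB without dye. These reveal growth differences and any secreted compounds that absorb at your measuring wavelength.
5. Incubate all the tubes together, without shaking, for the same length of time at your normal growth temperature.
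6. Break up any pellicles. Take a portion of each well-dispersed, dye-free culture for a biomass measurement.
7. Centrifuge the samples and controls at 14,000 × g for five minutes. Draw off the supernatants without disturbing the pellets, and read them at 490 nm against plain LB.
8. Work out percent bound as 100 × [1 − (S − B)/C]. Here S is the reading from the dyed culture, B is that from its dye-free partner, and C is that from the uninoculated dye broth.
9. Compare each mutant with the parent across replicates, dividing by biomass first if the strains grew differently.

A mutant that consistently binds less dye for the same biomass supports a role for the deleted gene in making matrix that binds Congo red.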